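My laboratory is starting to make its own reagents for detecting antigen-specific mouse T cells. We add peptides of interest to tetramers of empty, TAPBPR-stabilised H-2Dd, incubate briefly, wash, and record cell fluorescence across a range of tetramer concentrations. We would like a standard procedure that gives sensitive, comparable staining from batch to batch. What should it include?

Staining curves like yours arise when peptide fills the groove, TAPBPR departs, and the loaded molecules engage T cell receptors together. Their midpoint therefore depends on how far loading has progressed. With H-2Dd it is slow, even for high-affinity peptides. An hour leaves chaperone attached through any amount of washing and shifts the midpoint upward roughly 2.5-fold.

Make overnight incubation at 4 °C your standard, with a 10:1 molar ratio of peptide to MHC monomer. Follow it with tenfold excess biotin for one hour at room temperature, then about 1,000 volumes of PBS over a 100 kDa membrane, keeping specificities apart.

Require an SDS-PAGE check of every batch, since the timing has been established for only one peptide. TAPBPR should appear around 45–50 kDa in a peptide-free control and be missing from the product. Any remainder means more loading time, a binding check and another wash.

Finish with a full titration against refolded and irrelevant-peptide reagents on cognate cells, and allow three weeks' storage at 4 °C.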